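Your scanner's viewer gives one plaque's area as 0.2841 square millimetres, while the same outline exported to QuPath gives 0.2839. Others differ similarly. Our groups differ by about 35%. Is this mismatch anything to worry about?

No, that's nothing to worry about. The difference is 0.0002 square millimetres, or about 0.07%, which is roughly 500 times smaller than your group difference. You'd see more variation by tracing the same plaque twice.

It most likely comes from rounding of the pixel size or outline coordinates during export. Take all your measurements from one program, note its version in your methods, and carry on with the analysis.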